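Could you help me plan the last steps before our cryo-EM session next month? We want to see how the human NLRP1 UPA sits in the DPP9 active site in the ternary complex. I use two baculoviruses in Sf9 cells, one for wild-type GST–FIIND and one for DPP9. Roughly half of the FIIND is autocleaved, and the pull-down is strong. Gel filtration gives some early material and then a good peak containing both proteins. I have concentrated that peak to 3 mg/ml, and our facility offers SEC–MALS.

What stands out is that neither of your two viruses supplies free UPA. The UPA that enters the active site is an extra copy, additional to a complete FIIND. Autocleavage releases very little, because the cleaved domain remains one stable particle. In cells, release depends on degradation of NLRP1's N-terminal portion, so raising your cleaved fraction would not help.

Your peak probably reflects rapidly exchanging binary binding, with a Kd around 2–4 µM. That can pass both of your checks and still leave nearly bare DPP9 during SEC–MALS. I would proceed this way.

1. Make a SUMO–UPA virus, with no linker between SUMO and residue 1213. Endogenous SUMO proteases will expose the correct N-terminus. This is the change that matters most.
2. Switch to M1184V in your cleavable GST–FIIND (1064–1376). Wild type can work, but it forms largely uncleaved oligomers that carry some DPP9, which may explain your early material.
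3. Coinfect with the FIIND, DPP9 and SUMO–UPA viruses. Grow a matched control without the last one.
4. Capture each preparation on glutathione resin, remove GST, and run gel filtration. Keep void and oligomer fractions out of the pools.
5. Take both pools to SEC–MALS at 0.5–1 mg/ml. Expect a double peak from the triple infection, and ask the facility to fit its halves separately.
6. Interpret the masses using 200 kDa for the DPP9 dimer, 35 for FIIND and 18 for UPA. The front half should be about 250–265 kDa, matching one FIIND and one UPA per dimer. Bare DPP9 reads 190–200 kDa, and loading both protomers would give about 306 kDa.

Other groups have had mixed results, so let your control show whether the heavy species really depends on added UPA. If it does, freeze those fractions. The stoichiometry comes from overlapping peaks, and occupancy on grids may differ, so assess each protomer during classification.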